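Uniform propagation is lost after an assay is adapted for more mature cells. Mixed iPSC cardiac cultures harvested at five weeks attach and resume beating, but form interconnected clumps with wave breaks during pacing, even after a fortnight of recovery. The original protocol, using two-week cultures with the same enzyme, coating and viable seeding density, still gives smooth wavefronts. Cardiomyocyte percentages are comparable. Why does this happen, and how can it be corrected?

The likeliest cause is age at dissociation. In mixed cultures, myocytes can lose much of their ability to rebuild a sheet at around day 20, so they form clumps while non-myocytes fill the gaps. Waves break at the narrow bridges, which longer recovery rarely repairs. The cutoff is approximate and its mechanism unknown.

Replate at two weeks as before (days 12 to 18), then mature the cells on the recording surface. Confirm by mapping early and late harvests at the same final age.

If late harvest is essential, try about 200 U/mL collagenase II for 30 to 60 minutes before a brief treatment with your usual enzyme. Strain at 100 µm, deplete non-myocytes magnetically, and seed around 250,000 cells/cm² with 10 µM Y-27632 overnight.

Inspect on days 1 and 5. Immediate clumps indicate incomplete digestion, whereas later clustering suggests age, cell sorting or poor adhesion. Mapping undisturbed wells is a useful fallback.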